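Glance at an early spike from a biosensor for the signalling protein Gs, and you'd call it all Gs. You could be wrong, because activation of the related Gq/11 proteins also triggers some of these sensors, and certain receptors engage both.

Or watch rat fat cells acquire O4, a badge of myelin-forming cells, during reprogramming. You'd call them converted, yet a single factor produces that badge in cells that never finish the change. Each time, we've mistaken a shared property for an exclusive one. Now consider a proposal.

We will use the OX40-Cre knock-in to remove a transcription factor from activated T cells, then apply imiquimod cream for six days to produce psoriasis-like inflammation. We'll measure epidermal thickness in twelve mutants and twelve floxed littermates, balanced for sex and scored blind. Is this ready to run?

Again, a single identifier carries the whole attribution. The driver is our badge, and if skin cells wear it too, their behaviour will be published as T cell biology.

And they do wear it. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so treat these mice as knockouts in both T cells and the very layer being measured. Another control group won't take that deletion away. Transplant mutant marrow, or Cre-positive marrow with wild-type target alleles, into irradiated, congenically marked, Cre-negative hosts. Give them eight to twelve weeks, confirm chimerism, and only then apply the cream.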